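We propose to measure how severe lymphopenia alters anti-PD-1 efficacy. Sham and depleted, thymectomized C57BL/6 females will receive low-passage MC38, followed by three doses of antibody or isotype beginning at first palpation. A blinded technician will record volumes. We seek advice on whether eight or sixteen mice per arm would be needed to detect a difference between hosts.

Any sample size presupposes a gap to detect, and this proposal looks for one under especially favorable treatment conditions. When both groups have enough of what success requires, their outcomes converge, and replication only measures that convergence more precisely.

The few T cells left in your depleted mice are functional and may suffice against such small tumors. Sixteen per arm could thus yield a persuasive negative result, although the same mice might fail a harder challenge.

Since anti-PD-1 alone can obscure the host difference, spend the first animals on locating it. Try several starting sizes in both hosts, including 100–200 mm³. Findings at that size are inconsistent across laboratories and need checking locally. If advanced tumors resist even in shams, pilot 12 Gy of local radiation with 4 mg/kg cisplatin at 100–150 mm³, starting antibody two days afterward. On limited evidence, shams can then benefit while severely lymphopenic mice do not. Take the variance from whichever setting separates the hosts, and power the study for the host × treatment × time interaction on log volume.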